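Glance at a gel of a disordered protein secreted by yeast, and you might decide that a band running so high must be full length. It can be a fragment. Proteases have shortened the chain, while attached sugars slow it enough to conceal the loss.

Now take LC3B, a protein whose attachment to membrane lipid is measured as a faster band. In purified reactions, a soluble intermediate can run at that same position, so you record attachment that never occurred. In both cases, distance travelled is being asked to identify a molecule when several could have travelled that far.

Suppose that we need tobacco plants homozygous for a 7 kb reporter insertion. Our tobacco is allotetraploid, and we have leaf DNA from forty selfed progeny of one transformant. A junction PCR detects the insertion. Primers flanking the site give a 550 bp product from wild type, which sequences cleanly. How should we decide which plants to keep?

You could look for loss of the flanking band, but then 550 bp has to mean "intact allele". The other subgenome may offer a homeolog of that length, our counterpart of the fragment or the intermediate. What those examples cannot tell you is when it appears. A perfectly matched target can outcompete it, giving a clean wild-type read. Interrupt both target copies and it may amplify, so homozygotes get thrown out as hemizygotes. For these tobacco primers, that is a suspicion to test.

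A centrifuge separates the LC3B forms, but our products must be told apart by sequence. Align the homeologs, put the primers' 3' ends on distinguishing bases, and keep further differences inside the product. Then sequence the flanking band from the two-band plants themselves. Homeolog bases mark a probable homozygote, which you can confirm by finding the junction in all of about 16 unselected offspring. If twelve or more carriers all give the true target, suspect an abnormal insertion and choose another transformant.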